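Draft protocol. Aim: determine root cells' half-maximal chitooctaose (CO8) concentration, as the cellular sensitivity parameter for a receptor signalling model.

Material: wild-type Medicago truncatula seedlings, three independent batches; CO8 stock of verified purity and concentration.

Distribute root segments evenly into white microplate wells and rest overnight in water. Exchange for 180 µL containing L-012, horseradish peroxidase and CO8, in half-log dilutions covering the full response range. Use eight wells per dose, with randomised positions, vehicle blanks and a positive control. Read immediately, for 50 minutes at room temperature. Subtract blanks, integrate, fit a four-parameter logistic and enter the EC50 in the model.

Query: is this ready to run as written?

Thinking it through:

The dose range, randomisation, blanks and independent batches should give a reproducible curve. Overnight resting reduces the wound response, and verified stock removes doubt about what goes in. But the model needs the concentration the cells experience, so I have to ask whether CO8 stays at its nominal value.

Roots make chitinases, both secreted and associated with their walls, and CO8 is a substrate. Exchanging the overnight water removes accumulated soluble enzyme, but leaves the wall-associated activity and continuing secretion. Cutting may also have induced more. In only 180 µL, the segments could appreciably cleave CO8 during the read, especially within the wall space it must cross to reach receptors. The shorter products are generally much weaker triggers of an oxidative burst. Low doses could thus fade early while high doses remain saturating, shifting the fitted EC50 upward. Equal loading would make that bias consistent across wells, and a clean logistic fit wouldn't reveal it.

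The burst begins within minutes, which limits the damage, but a 50 minute integral leaves room for loss to matter. Consumption of L-012 or scavenging of peroxide worries me less, since the probe is normally in excess and proportional signal loss would mostly change the curve's height.

I think ligand breakdown is a credible risk, though I cannot predict its size, so I would not yet run this as a measurement of cellular sensitivity. First, incubate a dose near the expected EC50 with and without rested roots, and measure intact CO8 over time by LC-MS. Second, repeat the curve with substantially less tissue per volume. Stable CO8 and an unchanged EC50 would support using the value, though they cannot exclude loss inside the wall. Otherwise, treat it as an apparent tissue EC50, probably above the cellular one, and represent ligand loss in the model.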